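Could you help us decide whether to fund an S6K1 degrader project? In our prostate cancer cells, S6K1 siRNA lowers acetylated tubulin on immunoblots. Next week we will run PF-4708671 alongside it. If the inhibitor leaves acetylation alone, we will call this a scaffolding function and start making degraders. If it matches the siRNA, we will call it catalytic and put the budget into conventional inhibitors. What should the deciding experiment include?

Base the funding decision on rescue with kinase-dead S6K1, because PF-4708671 could match the siRNA whether or not catalysis is required.

Your rule assumes that inhibited S6K1 is otherwise unchanged. However, this compound drives up Thr389 phosphorylation, whereas stresses that suppress mTORC1 remove it. Acetylation may depend on dephosphorylated S6K1 in the cytoplasm, so the drug could take away a scaffolding function while leaving the protein present. Expect acetylation to drop even in unstressed cells.

First, write out what siRNA, drug and stress each do to the kinase's level, activity, phosphorylation and compartment, marking the unknowns.

Second, titrate the compound for about three hours and follow about 10 µM over time. Include vehicle throughout and a separate stress arm.

Third, probe each lysate for phospho-Thr389 and total S6K1, phosphorylated and total S6, and acetylated and total α-tubulin. Divide each acetylated-to-total ratio by its control ratio. Loss of phospho-S6 shows that the compound worked. It should come with more phospho-Thr389 and less acetylation, while stress should reduce both phosphorylation signals and increase acetylation.

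Fourth, and most important for your budget, deplete S6K1 and restore siRNA-resistant wild-type, kinase-dead, non-phosphorylatable or phosphomimetic protein at comparable levels. Allow for S6K2 compensation. Kinase-dead rescue would support a non-catalytic role and strengthen the degrader case. Rescue by wild type but not kinase-dead protein would favor catalysis, provided their phosphorylation and location are similar.

Fifth, fractionate treated cells to see whether S6K1 shifts toward the nucleus, and treat S6K1-deficient cells to look for off-target effects.

Leave the money uncommitted until then. The drug's effect is documented in only one cell line, and neither relocation nor kinase independence is proven. If you pursue other inhibitors, measure Thr389 for each before assuming it behaves like this one.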